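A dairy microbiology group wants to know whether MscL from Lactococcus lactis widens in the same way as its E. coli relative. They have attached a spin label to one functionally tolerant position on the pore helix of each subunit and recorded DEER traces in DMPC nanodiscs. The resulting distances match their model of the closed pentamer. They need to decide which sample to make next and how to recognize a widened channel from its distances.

Five labels on a ring of radius R are separated by 2R sin 36° and 2R sin 72°. Each conformation therefore contributes two peaks, which move outward as the ring widens.

Tension γ favors an area increase ΔA by the factor exp(γΔA/kT). A liposome adjusts its area to its lipid count, so thinning is the familiar way to encourage flattening. A scaffold instead fixes the available area A, giving each of N lipids in a leaflet A/N. If N is too low, tension could result regardless of bulk thickness.

This unproven mechanism may explain why high-melting DSPC expands E. coli MscL while thinner DMPC does not. So try DSPC, assembling at room temperature and removing detergent at 4 °C, beside a DOPC control.

Transfer to Lactococcus needs checking. Expansion moves probability away from the simulated closed distribution Q, so normalize Q and the measured P to unit sum. Calculate the overlap, Σ√(PQ), and the displacement, Σ|F_P − F_Q|Δr, with cumulative distributions F and bin width Δr. Proceed to imaging if DSPC reproducibly gives lower overlap and greater displacement than the control.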